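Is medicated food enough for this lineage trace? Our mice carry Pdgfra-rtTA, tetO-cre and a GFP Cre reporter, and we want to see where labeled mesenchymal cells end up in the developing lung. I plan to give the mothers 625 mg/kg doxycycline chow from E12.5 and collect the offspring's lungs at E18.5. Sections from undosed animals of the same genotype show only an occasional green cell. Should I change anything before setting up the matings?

Most people would start with maternal chow, and that is the right choice here.

Feeding the mother becomes a concern when labeling has to begin at birth. Newborns do not eat pellets and probably receive too little doxycycline in milk, so in that situation you inject each pup with 100 mg/kg intraperitoneally at P0 as well as feeding the dam. Your window runs from E12.5 to E18.5, entirely within pregnancy. The drug reaches the embryos across the placenta, and chow alone is effective.

Switch the diet at E12.5, keep it available until collection, and process undosed controls alongside the treated lungs. As in any trace, report efficiency as the fraction of PDGFRα-positive cells that are green, and report fate separately as the fraction of green cells carrying each differentiation marker. Embryonic induction with this driver can also label a small number of endothelial cells, so include an endothelial stain. Describe the labeled population as cells that expressed the driver during the feeding period, together with their descendants.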